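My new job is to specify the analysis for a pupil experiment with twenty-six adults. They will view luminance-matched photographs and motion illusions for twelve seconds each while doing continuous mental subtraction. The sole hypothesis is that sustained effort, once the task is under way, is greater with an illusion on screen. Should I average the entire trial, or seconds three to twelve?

The second option leaves out the beginning of a reaction, which is risky when the thing sought flares up and then settles. With these images, pupils can differ by category from about 350 ms, and illusions can produce a short constriction. If I were characterising the response to the pictures, a late average could conceal it.

For that to be a loss, though, the transient would have to belong to the quantity under test. Our hypothesis concerns only maintained effort, which is just what a late window suits. Averaging everything would mix the onset response into that estimate. I will use mean baseline-corrected diameter from three to twelve seconds, identically for both image types, and compare the two within participants.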